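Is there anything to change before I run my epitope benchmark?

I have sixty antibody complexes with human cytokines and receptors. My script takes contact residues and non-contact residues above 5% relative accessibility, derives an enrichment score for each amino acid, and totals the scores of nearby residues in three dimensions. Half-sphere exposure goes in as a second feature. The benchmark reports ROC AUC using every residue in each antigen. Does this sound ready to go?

Drop the 5% threshold. Build each amino acid's score as log(frequency among contacts/frequency among all non-contacts), counting buried residues too, and total it spatially as before. Those totals work largely by distinguishing surface composition from core composition, and your benchmark gives credit for exactly that. The threshold strips out part of this information. Half-sphere exposure looks like a substitute, but it will not restore all of it, even after refitting. You can check by running both versions on the same family-separated folds, keeping the threshold only if it comes out ahead.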